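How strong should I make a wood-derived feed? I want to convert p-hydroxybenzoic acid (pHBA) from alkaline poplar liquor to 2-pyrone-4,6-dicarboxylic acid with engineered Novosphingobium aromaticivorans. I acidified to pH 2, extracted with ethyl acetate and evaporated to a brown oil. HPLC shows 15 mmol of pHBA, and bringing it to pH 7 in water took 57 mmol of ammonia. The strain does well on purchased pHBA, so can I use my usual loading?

Best answer: You needed 57 mmol of ammonia for 15 mmol of pHBA. Pure pHBA takes one equivalent, whereas your ammonium-to-pHBA ratio, R, is 3.8. Other acids probably came along at pH 2, and neutralizing them added inhibitory cations. Your usual loading will not transfer, and extra aromatics are unlikely to compensate.

Estimate final ammonium as (R + a) × total pHBA concentration fed, where a is the net ammonium added by pH control per pHBA. Use 0.6 until you have measured it. Conversion begins to suffer above roughly 100 mM, which limits this feed to about 23 mM pHBA.

To go higher, change the workup. Extract the liquor at pH 5.5 with two equal volumes of ethyl acetate. Back-extract that solvent with small portions of plain water until assays show little more pHBA emerging. Concentrate the water to about 75 mM, neutralize with ammonium hydroxide and confirm that R is near 1. Dilute to 45 mM in medium with 50 mM glucose, and dose so that reactor pHBA stays below 20 mM.

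The evidence is limited, and organic inhibitors may contribute, so check for nearly one mole of product per mole fed.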